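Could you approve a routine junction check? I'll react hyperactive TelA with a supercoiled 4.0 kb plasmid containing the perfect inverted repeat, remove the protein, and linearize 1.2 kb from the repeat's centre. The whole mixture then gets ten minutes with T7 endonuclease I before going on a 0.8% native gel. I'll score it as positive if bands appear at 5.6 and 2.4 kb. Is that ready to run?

Your pass mark depends on the diagnostic enzyme stopping after a particular number of cuts. Such rules are learned on model substrates, and if a different substrate is cut further, a narrowly defined test returns a false negative. Your two bands each require a pair of like arms to stay joined. Should the arms come apart, you would record a working recombination reaction as a failure.

With junctions made by hyperactive TelA at a perfect inverted repeat, they mostly do come apart. T7 endonuclease I releases individual arms, apparently cutting all four strands, with as little as 3 units for 10 minutes at 30 °C. The evidence is qualitative and the cause unsettled. Altering the site's central symmetry doesn't reliably stop it, so I wouldn't reclone.

Change the scoring before you start. Look chiefly for 2.8 and 1.2 kb, and treat 5.6, 4.0 and 2.4 kb as minor products. Purify each slow species and digest it separately, because leftover substrate hides the 4.0 kb product. Beside each digest, load the same material without nuclease, since normal telomere resolution also yields arms. Include nuclease-treated unreacted linear plasmid too. If neither control contains arms, count conversion of the slow band to 2.8 and 1.2 kb as positive.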